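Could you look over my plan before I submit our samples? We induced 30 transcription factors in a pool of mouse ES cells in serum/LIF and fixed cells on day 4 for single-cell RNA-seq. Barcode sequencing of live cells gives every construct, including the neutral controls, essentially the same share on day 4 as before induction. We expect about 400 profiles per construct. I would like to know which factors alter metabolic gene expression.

Go ahead with the day 4 samples. I would advise a 24-hour harvest if your factors were driving cells into differentiation that left them dividing slowly, dying, and disappearing from the pool. Your steady barcode shares show that no construct is being lost that way.

Assign the profiles to constructs, exclude the 30 induced genes, and score your metabolic gene sets. Compare each factor with the neutral controls by Mann–Whitney test at adjusted P < 0.01, then report the direction, size, and cell count for each effect.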